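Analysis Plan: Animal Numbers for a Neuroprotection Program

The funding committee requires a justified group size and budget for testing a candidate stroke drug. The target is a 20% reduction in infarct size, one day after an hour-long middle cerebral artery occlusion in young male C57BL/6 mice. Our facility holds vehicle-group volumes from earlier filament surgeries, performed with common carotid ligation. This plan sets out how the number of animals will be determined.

**Source of variance.** We will use a new pilot, because the archived volumes probably contain avoidable scatter. About half of C57BL/6 mice depend on carotid flow to perfuse the posterior cerebral artery. Ligation can give them additional hippocampal and thalamic infarcts and lesions around twice the usual size. Since required numbers scale with variance, doubling the relative spread quadruples the animals needed.

**Model.** Both pilot and main study will combine an open common carotid, a 1.5 mm coating that avoids the posterior artery's origin, and a temporary pterygopalatine tie that suppresses collateral flow. The surgeon will perform these steps under anesthesia:

1. Retract the hyoid gently rostrally with a suture around its tip at the stylohyoid attachment.
2. Divide the ligated occipital artery and retract the posterior digastric belly laterally, protecting adjacent nerves.
3. Divide the external carotid between two distal ligatures.
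4. Apply a releasable pterygopalatine tie.
5. Insert a 0.23 mm filament, suited to 20–26 g mice, while tensioning the stump sutures against bleeding.
6. Secure it at the stump once Doppler flow falls abruptly, leaving the common and internal carotids unobstructed by ties or clips.
7. Remove it after 60 minutes, close the stump and undo the pterygopalatine tie.

**Verification.** Flow must decline by more than 80%, or filament position and the tie will be rechecked. Evidence for this approach is sparse and other groups' results are mixed, so we will examine all posterior sections, which Doppler cannot replace. Hippocampal or thalamic infarction will prompt review of coating length and carotid patency before numbers are fixed.

**Calculation.** The endpoint is 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. Its pilot standard deviation divided by its mean gives the coefficient of variation, CV. For 80% power at a two-sided 5% level, each group needs approximately 16 × (CV/0.20)² + 1 mice, rounded up. The budget will allow for losses and for imprecision in the pilot CV.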